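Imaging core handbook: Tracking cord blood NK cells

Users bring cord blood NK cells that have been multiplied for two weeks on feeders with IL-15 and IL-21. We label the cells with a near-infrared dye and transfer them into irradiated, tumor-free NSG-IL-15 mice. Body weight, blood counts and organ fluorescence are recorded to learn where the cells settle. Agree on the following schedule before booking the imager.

1. Have the user withdraw all cytokines for the last two to four days of culture. Start with 48 hours, seeding surplus washed cells at one million per mL in RPMI plus 10% serum. This step matters most, because fully activated cells can release IFN-γ and make recipients lose weight within two days. The washes during labeling do not quiet them.
2. Confirm that CD69 has dropped while viability, CD16, NKG2D and NKp46 are unchanged, since dying cells would give misleading images.
3. Irradiate four days ahead of injection with 1.5 Gy, which this strain tolerates. Keep to IL-15 transgenic hosts, because the cells will depend on their cytokine.
4. Label, wash and give ten million cells by tail vein. Weigh beforehand and daily to catch any animal nearing a humane endpoint.
5. Try each cord unit in a few irradiated mice first, because evidence is thin and may not extend to cord blood. Check weight, early plasma human IFN-γ and three-week NK persistence. Lingering activation calls for the full four days or another unit.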